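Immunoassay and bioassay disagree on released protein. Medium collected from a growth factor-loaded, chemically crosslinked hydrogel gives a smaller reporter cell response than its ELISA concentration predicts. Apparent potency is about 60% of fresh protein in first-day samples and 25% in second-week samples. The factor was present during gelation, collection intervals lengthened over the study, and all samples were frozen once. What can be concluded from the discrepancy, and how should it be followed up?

The ELISA is probably detecting protein that has lost activity, since antibody binding can survive damage that prevents signalling. My best guess is some damage during gelation, followed by ageing at 37 °C. However, you cannot yet conclude that the protein deteriorates inside the gel, because later samples also spent longer in the collection medium.

There are four causes worth separating, and one experiment can cover them.

- Decay after release could explain much of the decline. Incubate fresh factor in medium for your shortest and longest intervals. If potency falls similarly, use a fixed, short collection window at every time point, with carrier protein and low-binding tubes.
- Reaction with the crosslinker is the leading suspect for the first-day deficit. Assay an unfrozen two-hour collection from a new gel. If potency is already low without interference, load after gelation or use more selective chemistry, such as strain-promoted azide-alkyne coupling.
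- Freezing could lower all the results, and may affect dilute late samples more. Compare fresh and once-frozen portions at both concentrations, and assay fresh if they differ.
- Gel leachables or aged medium could suppress the reporter. Spike fresh factor into early and late blank gel medium and check viability. Poor recovery calls for better washing, dilution or matched standards.

Use the same protein lot as the standard in both assays, and test several dilutions of each sample. Calculate potency from the horizontal shift between curves, because response ratios mislead near the baseline or plateau. Nonparallel curves or a lower maximum mean that a single potency figure is unreliable.

If fresh, short collections from second-week gels remain less potent than early ones and spike recovery is normal, the protein is either ageing in the gel or the most modified molecules are emerging last. Loading after gelation should help with the latter, while the former calls for a stabilising ligand or a more stable variant. Meanwhile, report immunoreactive and bioactive release separately.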